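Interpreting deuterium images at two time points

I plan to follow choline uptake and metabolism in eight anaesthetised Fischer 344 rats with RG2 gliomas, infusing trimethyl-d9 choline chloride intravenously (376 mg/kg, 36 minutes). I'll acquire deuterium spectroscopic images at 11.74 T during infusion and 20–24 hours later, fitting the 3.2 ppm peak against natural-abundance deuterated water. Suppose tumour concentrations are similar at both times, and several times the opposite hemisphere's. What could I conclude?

The 3.2 ppm peak comes from the labelled trimethylammonium group, which choline, phosphocholine, glycerophosphocholine and betaine all carry. Their shifts differ by less than about 0.1 ppm, or a few hertz for deuterium at 11.74 T, so they merge in vivo.

That matters because the mixture is likely to change between your scans. During infusion, plasma choline is high and can cross the tumour's leaky vessels, so free choline should contribute substantially, alongside newly made phosphocholine. By 20–24 hours, free tracer should have largely cleared or been metabolised, leaving mainly products such as phosphocholine and glycerophosphocholine. Label incorporated into membrane phosphatidylcholine is largely invisible.

You could conclude that the tumour accumulates more choline-derived label than the opposite hemisphere, partly through easier delivery, and holds a similar concentration of visible label a day later. You could not conclude that the same compound persisted, or calculate how much was metabolised. To identify the compounds, analyse tumour extracts from separate animals at each time by high-resolution NMR or LC-MS.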